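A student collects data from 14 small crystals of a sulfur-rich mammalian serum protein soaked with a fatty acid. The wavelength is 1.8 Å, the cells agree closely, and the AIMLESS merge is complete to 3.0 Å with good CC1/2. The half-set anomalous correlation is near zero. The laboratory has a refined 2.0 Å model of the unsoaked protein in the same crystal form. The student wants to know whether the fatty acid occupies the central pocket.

Question 1: When would an anomalous correlation near zero call for a different merge?

It would matter if the phases had to come from sulfur. Those Bijvoet differences are around 1% and can disappear beneath residual scaling errors. One would then merge all the data sets in phenix.scale_and_merge, using its local scaling and anomalous weighting, before rejecting crystals or measuring more.

Question 2: Does that concern apply to this project?

It does not, because a refined model in the same crystal form supplies the phases. Finding the ligand depends on mean intensities, for which conventional scaling is adequate. Completeness and CC1/2 are the relevant checks, and both are satisfactory.

Question 3: What should the student do next?

The student should keep the AIMLESS output, match its indexing to the existing model, and carry over the free reflection set. Rigid-body refinement should be followed by restrained refinement with the pocket empty. The student can then inspect the mFo−DFc map and build the fatty acid only if continuous positive density supports it.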